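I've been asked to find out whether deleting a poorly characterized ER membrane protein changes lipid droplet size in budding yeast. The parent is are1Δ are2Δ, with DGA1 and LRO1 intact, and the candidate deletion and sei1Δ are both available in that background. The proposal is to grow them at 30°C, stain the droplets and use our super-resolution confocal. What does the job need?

I know that 30°C can be a poor choice when yeast store only steryl esters. Their droplets can be few and small, and even a seipin deletion can look nearly normal. For those cells I would try 37°C, which gives more droplets and a pronounced seipin defect.

My parent, though, lacks Are1 and Are2, the enzymes that make steryl esters. It retains Dga1 and Lro1, so it stores triacylglycerol. In such cells, 30°C is adequate for scoring seipin defects, and warming does not strengthen them. I can follow the proposal.

First, I'll start overnight precultures of the parent, the candidate and sei1Δ. I'll inoculate each at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose, using one batch so that the strains are comparable. They will shake at 200 rpm and 30°C for 24 hours, after which I'll check viability.

Next, I'll stain with 1 µg/mL BODIPY 493/503 and image all three with identical settings. I'll separate touching droplets by watershed and measure objects with circularity from 0.8 to 1.0. I also need to look through the rejected objects, since abnormal clusters could end up there.

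Then I'll plot diameters in 0.05 µm bins. A mutant with both tiny and supersized droplets could have an ordinary mean, so I want to see the whole distribution. Independent cultures will tell me whether any difference is reproducible.

The seipin deletion still serves as my check on the assay. If it fails to stand out, I'll examine the imaging resolution before interpreting anything. If it is clearly abnormal and the candidate matches the parent, I'll report no detectable morphology defect, noting that something subtler could escape me. If the candidate differs reproducibly, I'll report a defect. I'm booking the 30°C shaker and going ahead.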